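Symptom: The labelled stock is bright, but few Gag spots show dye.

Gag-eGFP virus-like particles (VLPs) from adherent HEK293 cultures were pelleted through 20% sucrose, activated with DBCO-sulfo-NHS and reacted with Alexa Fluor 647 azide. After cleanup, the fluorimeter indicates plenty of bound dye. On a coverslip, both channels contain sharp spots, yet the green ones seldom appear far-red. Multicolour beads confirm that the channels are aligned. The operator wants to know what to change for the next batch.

The usual response is to add more reagent until the bulk reading rises, but that reading cannot show which particles reacted. Extracellular vesicles (EVs) pass through the cushion too and can be far more reactive than VLPs from the same cells. An average approaching a thousand dyes per particle can coexist with only about 5% of VLPs being detectably labelled.

Diagnosis: Before altering the reaction, test whether EVs could supply the whole signal.

1. Determine the composition by nanoparticle tracking, using eGFP for VLPs and scattering for the total. The EV proportion is f = 1 − VLPs/total.
2. Determine M, the average dyes per particle, with a DBCO-free reaction subtracted. Write down M/f, the loading expected if only EVs reacted.
3. Run the same reaction on EVs from a mock transfection, at the stock's EV concentration, and record their dyes per particle as E. Keep the culture history the same. Vesicles from untransfected cells grown to plateau can take up roughly double the dye.
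4. Evaluate (M − fE)/(1 − f) with propagated replicate errors to estimate dyes per VLP. An E close to M/f leaves this indistinguishable from zero. The estimate depends on mock EVs behaving like co-produced ones.
5. Classify imaged spots as green-only, far-red-only or both, separating any peaks more than about 200 nm apart. Report those with both colours as a fraction of all green-positive spots.
6. Check the far-red-only share of all spots against f. A match is indirect support for nearly complete EV labelling, because undyed EVs do not appear.

Remedy: When the images and the arithmetic both implicate EVs, use them as the carrier if the application permits. Otherwise, try a different route to modified VLPs, such as genetic display.

Limits: Dark VLPs may still bear tens of dyes that single-molecule imaging could reveal, so compare brightness alongside counts. Evidence comes from a single production system and does not cover non-enveloped VLPs. Repeat these checks after changing cell line or chemistry.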